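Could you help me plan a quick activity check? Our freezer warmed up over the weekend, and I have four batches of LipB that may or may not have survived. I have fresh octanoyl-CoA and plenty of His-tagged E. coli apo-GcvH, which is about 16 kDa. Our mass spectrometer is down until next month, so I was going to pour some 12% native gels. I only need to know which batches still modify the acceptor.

Pour 12% SDS gels instead, since they distinguish this pair more clearly. An extra 126 Da sounds undetectable, but size poorly predicts the mobility of a small acidic protein, and GcvH visibly speeds up when octanoylated.

Incubate each batch at 5 µM with 25 µM GcvH and 75 µM donor for two hours at 30 °C. Stop with SDS loading buffer to 1×, and load alongside untreated GcvH and a reaction lacking LipB. An active batch will produce a band below the apo position. That band is your product.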